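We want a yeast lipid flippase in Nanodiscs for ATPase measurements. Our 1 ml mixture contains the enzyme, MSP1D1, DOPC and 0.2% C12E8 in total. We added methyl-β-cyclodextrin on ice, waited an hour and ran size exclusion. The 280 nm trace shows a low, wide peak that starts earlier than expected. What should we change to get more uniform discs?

Start from what makes a peak. Uniform discs elute together, whereas larger, irregular particles elute earlier and spread out. A low, wide, early peak therefore suggests poor assembly.

Assembly requires detergent to leave while lipids redistribute among scaffolds. Cyclodextrin captures detergent quickly, and lipid exchange probably needs warmth to keep pace. DOPC is fluid on ice, but fluidity does not guarantee fast exchange. It follows that the mixture should already be warm when cyclodextrin arrives. Longer, cooler incubation is no substitute.

The dose follows from using one cyclodextrin per detergent molecule. C12E8 in mM equals 18.6 × percent (w/v), so 0.2% is 3.7 mM, and 1 ml needs 3.7 µmol.

Prewarm for 5 minutes at 30 °C, add that dose at once, mix, and hold at 30 °C for 15 minutes. Only then chill, spin at 100,000 × g for 20 minutes at 4 °C, and run the column cold without detergent.

The temperature effect is established for empty discs, so check your own gain by comparing peak height and width at 280 nm.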